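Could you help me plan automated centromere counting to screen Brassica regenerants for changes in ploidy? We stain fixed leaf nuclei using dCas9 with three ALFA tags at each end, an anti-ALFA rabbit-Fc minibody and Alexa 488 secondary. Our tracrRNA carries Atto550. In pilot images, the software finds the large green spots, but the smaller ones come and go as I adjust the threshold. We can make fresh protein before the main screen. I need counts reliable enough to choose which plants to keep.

Improve the spots before tuning the software. Lowering the threshold admits noise along with faint centromeres, and your present protein is giving up about half the available signal.

1. Rebuild it with six ALFA tags, dCas9, six more ALFA tags and a histidine tag. With your detection system, brightness is nearly proportional to tag number from three to twelve, so 6+6 should be about twice as bright as 3+3. Avoid 12+12, whose weaker labelling and higher background would both hurt counting. Use five-residue glycine-serine linkers to match the established layout, but expect no gain from them.

2. Bind the guide-loaded protein, wash, post-fix and block as you do now. Add minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber, then give three five-minute PBS washes.

3. Add the secondary at 1:100 for one hour at 37°C. Wash, dehydrate, air-dry and mount with DAPI. Treat both dilutions as starting points and titrate against a no-guide control.

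4. Verify the improvement, because this design is supported only for one abundant plant centromere repeat. Stain with old and new proteins at matched concentrations and confirm that green spots overlap red ones. For 25 to 50 nuclei each, calculate (green foci − green background) / (red foci − red background). Measure background within the nucleus, outside the foci. Inspect absolute intensities too, since the ratio can conceal poor DNA binding.

5. Set the detection threshold using no-guide slides and a plant of known ploidy, check it against manual counts, and then keep it fixed.

6. Compare each regenerant's distribution of counts with that of the reference plant. Neighbouring centromeres can merge however bright they are, and leaf nuclei can endoreduplicate, so confirm your selected plants by flow cytometry or chromosome counts.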